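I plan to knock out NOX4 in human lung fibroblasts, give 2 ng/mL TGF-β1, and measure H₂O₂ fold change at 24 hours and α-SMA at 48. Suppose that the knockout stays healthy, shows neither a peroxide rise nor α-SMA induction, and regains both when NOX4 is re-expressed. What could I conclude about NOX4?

Best answer. Removing one member of an enzyme family raises the question of whether another is covering for it. In hepatic stellate cells, NOX4 knockouts can keep activating because NOX1 sustains high basal H₂O₂, with flat NOX1 expression and more of the shared subunit p22phox. Results vary between labs, so anyone whose phenotype survives should check absolute peroxide, partner subunits and transient NOX1 knockdown.

That trap needs the response to persist, however, and yours would be gone. Whatever other oxidases your cells contain, they evidently couldn't maintain induction. NOX4 loss alone is also known to impair activation in fibroblasts from several tissues.

Run the experiment as designed, with your rescue alongside. Given that outcome, report that NOX4 is required for TGF-β1-induced α-SMA in these cells under these conditions.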